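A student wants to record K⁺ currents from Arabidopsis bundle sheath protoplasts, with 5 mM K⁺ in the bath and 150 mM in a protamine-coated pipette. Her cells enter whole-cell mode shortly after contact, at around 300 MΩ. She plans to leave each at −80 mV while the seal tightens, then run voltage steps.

**What would a hasty choice of voltage get wrong?**
It would assume that holding near K⁺ equilibrium is gentle. When these protoplasts open before a gigaseal forms, negative holding often makes inward current grow until the cell dies.

**What should she do?**
She should command 0 mV before contact, throughout settling and for 20–30 seconds between sweeps, although K⁺ channels stay open.

**How will she know it is working?**
The current usually falls and steadies within ten minutes. Support comes from one laboratory, so she should track survival and check resistance with small steps.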